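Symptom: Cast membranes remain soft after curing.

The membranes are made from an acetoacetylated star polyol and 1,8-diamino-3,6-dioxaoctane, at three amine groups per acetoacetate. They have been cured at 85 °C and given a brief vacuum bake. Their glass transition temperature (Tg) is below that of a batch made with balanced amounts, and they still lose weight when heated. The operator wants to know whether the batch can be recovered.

The standard remedy is to keep stripping under hot vacuum, and its weakness is that it cannot be relied on when the diamine closes a small ring. Excess 1,3-diaminopropane, once tethered by one nitrogen, is thought to cyclize onto its own enamine. The six-membered aminal remains after baking and ties no chains together, leaving Tg below its near-stoichiometric peak even when the nitrogen level seems right.

These membranes contain a diamine with an eight-atom spacer. The corresponding ring would have eleven members and is unfavorable, so the standard remedy is appropriate. The softness and continuing weight loss point to residual diamine and pendant amines that have yet to become crosslinks.

Return the membranes to the vacuum oven at about 150 °C, if the polyol tolerates it. Weigh them at intervals until the mass is steady, then measure Tg again. As diamine leaves, transamination joins the chains, and Tg should approach that of the balanced batch. Accept the membranes once they pass the usual swelling check. Reformulation is unnecessary.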